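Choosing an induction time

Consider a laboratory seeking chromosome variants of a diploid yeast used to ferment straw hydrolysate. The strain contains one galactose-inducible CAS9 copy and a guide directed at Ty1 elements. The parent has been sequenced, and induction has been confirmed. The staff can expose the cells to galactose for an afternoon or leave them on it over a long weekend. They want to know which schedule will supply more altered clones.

Induce for two to four hours, then transfer to glucose. Either schedule should give roughly three alterations per clone, excluding aneuploidy, but most cells survive a pulse and only about one in a thousand survives days of cutting. Those rare survivors have mostly lost CAS9, probably because cutting itself removed the gene and so halted further change. They are still altered and worth keeping. Longer exposure thus sacrifices viability for little gain. Because the supporting evidence is limited, confirm the yield by sequencing a few clones.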